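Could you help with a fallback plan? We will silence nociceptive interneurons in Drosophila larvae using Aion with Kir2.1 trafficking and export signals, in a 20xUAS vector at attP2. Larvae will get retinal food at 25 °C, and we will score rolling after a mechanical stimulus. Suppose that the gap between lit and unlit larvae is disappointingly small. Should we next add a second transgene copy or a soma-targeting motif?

You would be judging the tool by a gap, with the tool strongly expressed on both sides of it. A gap can shrink because the on state does too little, or because the off state already does too much. In the second case, adding more is likely to make matters worse.

Your construct invites that second case. At 20xUAS, Aion with those signals can impair behavior before illumination, possibly through dark leak or an excess of protein. Your unlit larvae could have little rolling left to lose, and you would wrongly blame a weak silencer or unimportant neurons.

Hold off on both additions. The Kv2.1 soma-targeting motif helps Aion in rat neurons, but you can't count on it in larvae. Instead, set unlit, retinal-fed experimental animals against driver-only and effector-only controls. If they are abnormal, shut out stray light, deliver 595 nm closing light and repeat. If they stay abnormal, go down to 5xUAS at the same landing site. That suffices for Aion here, and I would build it first, although for KCR1 I would begin with the validated 20xUAS lines. Recheck the baseline, open the channel with about 5 seconds of 460 nm light at 8 mW/cm², and confirm recovery after closing it.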